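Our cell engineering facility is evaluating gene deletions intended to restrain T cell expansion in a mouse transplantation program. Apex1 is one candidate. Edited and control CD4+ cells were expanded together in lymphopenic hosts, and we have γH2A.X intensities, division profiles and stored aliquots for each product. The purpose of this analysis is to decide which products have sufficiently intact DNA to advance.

Normal T cells are rich in γH2A.X while they multiply, because replication and repair generate signaling. A rule that passes anything dimmer than the control could therefore approve badly damaged cells. We expect the Apex1 product to fall below control while accumulating uncut abasic sites and dying more often.

No product will pass on this stain alone. Each will undergo aldehyde-reactive probe and cleaved caspase-3 assays, and an excess over control will block advancement. Outside evidence is inconsistent, so we will first verify the pattern in our own edited cells.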